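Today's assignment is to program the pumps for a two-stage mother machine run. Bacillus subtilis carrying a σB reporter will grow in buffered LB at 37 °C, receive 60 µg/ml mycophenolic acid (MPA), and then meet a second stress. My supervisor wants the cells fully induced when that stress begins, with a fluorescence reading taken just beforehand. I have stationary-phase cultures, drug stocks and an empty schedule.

The gap between the two switches matters most. Half an hour feels natural, but that instinct comes from CCCP, whose brief response is halfway up in about 20 minutes at 40 µM. MPA takes roughly ten times as long, about 190 minutes, so even a three-hour gap would leave my cells half induced. Since its response persists, I should err late.

I will give the loaded cells 10–12 hours to reach steady growth, then pilot MPA alone for at least 10 hours with frames 10 minutes apart. The second stress belongs where the mean has completed at least 90% of its rise and levelled off.

Suppose that allows a seven-hour gap, and dye takes 50 minutes to cross my tubing. For arrivals at 0 and +420 minutes, I switch pumps at −50 and +370. I then average frames from +360 to +410 and subtract each lineage's baseline.

Seven hours is only an extrapolation until I see my pilot. I will also track elongation, because prolonged nucleotide depletion may affect the cells independently of σB.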